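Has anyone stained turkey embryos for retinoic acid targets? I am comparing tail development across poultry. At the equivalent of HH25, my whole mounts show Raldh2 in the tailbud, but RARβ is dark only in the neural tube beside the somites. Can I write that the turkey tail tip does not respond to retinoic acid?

Not yet. Chick tailbuds look like that while actively signalling, because RARβ is insensitive there. Your dark neural tube shows only that hybridisation worked.

Probe for Crabp2, which carries DR1/DR2 response elements instead of DR5 and picks up the activity in chick. Since turkey may differ, culture matched tailbuds for 24 hours with vehicle or RAR and RXR antagonists, starting at 5 µM. Stain for each gene, developing treated and control samples together. Trust a target only if blocking the receptors weakens its staining in the tailbud itself.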